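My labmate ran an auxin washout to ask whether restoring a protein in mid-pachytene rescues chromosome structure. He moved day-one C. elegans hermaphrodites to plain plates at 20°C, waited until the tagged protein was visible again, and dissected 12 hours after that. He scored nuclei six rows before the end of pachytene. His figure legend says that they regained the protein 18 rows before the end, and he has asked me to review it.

Each fixed gonad records only where nuclei finished, so the starting position in this legend comes from an assumed speed of one row per hour. That figure derives from nucleotide labeling, which averages travel from meiotic entry and conceals later slowing. Local rates are about 1.2 rows per hour in early prophase, 0.79 between 20 and 12 rows from the end of pachytene, and 0.57 thereafter. They matter as much for restoring a protein as for removing one.

Working backward, rows 6 to 12 consume 6 ÷ 0.57, or about 10.5 hours. The remaining 1.5 hours add roughly one row. His nuclei regained the protein near row 13, with mid-pachytene almost over, so a failure to rescue would say little about that stage.

To test row 18, he should wait 6 ÷ 0.79 + 6 ÷ 0.57, or about 18 hours, after the protein returns. The rates are approximate, and prior depletion could change them. He should follow a photoconverted histone band through each region during washout, or collect at 15, 18 and 21 hours.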